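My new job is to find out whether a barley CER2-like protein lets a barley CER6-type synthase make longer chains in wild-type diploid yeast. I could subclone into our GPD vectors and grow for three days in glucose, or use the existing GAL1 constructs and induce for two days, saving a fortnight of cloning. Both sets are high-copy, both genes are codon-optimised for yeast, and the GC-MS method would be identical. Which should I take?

Poor translation of GC-rich cereal genes is the obvious fear, but the recoding deals with codon usage on either route. The choice matters more because I'm asking whether something is possible, and will probably take my answer from whichever setup I try first. A new product would be informative in either. A missing one could reflect the culture conditions as easily as the proteins, and nothing in the chromatogram would tell me which.

I couldn't work out from first principles which setup is safer. I do know that maize pairs induced from GAL1 for 48 hours make about twice the very long chain fatty acids without passing yeast's own 28:0, whereas they make 30:0 under GPD after 72 hours in glucose. The difference is unexplained, and Arabidopsis pairs manage on galactose, so barley could go either way. If it resembles maize, the shortcut would have me label a true extension factor as a mere stimulator.

Since the expression regime could change the function I assign, I'll spend the fortnight and start with GPD. I'll use selective glucose at 30°C for the full 72 hours, because swapping only the promoter might leave out the part that counts. Empty vector and both single genes go alongside, and standards must show that I can see traces of 30:0 and above. I'll call it extension if the pair makes a longer product than every control, and confirm that in another diploid. If it doesn't, the ceiling stays provisional while I try the second strain and the GAL1 constructs.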